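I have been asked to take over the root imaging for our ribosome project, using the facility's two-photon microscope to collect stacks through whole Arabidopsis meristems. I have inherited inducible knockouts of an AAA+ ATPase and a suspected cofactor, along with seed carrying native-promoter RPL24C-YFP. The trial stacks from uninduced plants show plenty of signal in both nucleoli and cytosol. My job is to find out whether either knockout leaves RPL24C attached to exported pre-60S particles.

The usual move would be to watch tagged RPL24C build up in the cytosol, as its counterparts do in yeast and human cells, but that would make me miss a real block. In these roots it starts bright there and fades when release fails. Nobody knows why it fades. Two-photon excitation won't help, since each voxel still adds free protein to bound protein, and the bound share can grow inside a shrinking total.

So I need a dark starting cytosol more than I need the direct substrate. In yeast, Nog1 and Bud20 cannot leave until Rlp24 has gone. I'll cross YFP-NOG1-1, tagged at the N terminus, into both knockouts. BUD20-YFP can be my reserve, as its support is only qualitative.

Before booking long sessions, I'll look at uninduced roots. If the cytosol comes close to the nucleolus, that reporter is out. I'll also give seedlings 10 µg/mL leptomycin B, which should keep a shuttling reporter nuclear.

Then I'll collect induced and control stacks at about three days, holding laser power and detector gain constant and comparing cells at matching depths. If I can get a second colour onto each targeted protein, its disappearance will tell me which cells are knockouts.

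My main number will be mean cytosolic intensity minus background, and I'm looking for it to rise. I'll keep (cytosol − background)/(nucleus − background) as a supplement, because a fading nucleus would inflate it. There is too little imaging evidence to borrow a cutoff, so I'll set one from the scatter among control roots.

Even a clear rise could reflect another maturation defect, and I'm assuming plants follow the yeast order. I should therefore start callus now. Six days after induction, I'll separate cytosolic 60S particles on sucrose gradients and submit them for mass spectrometry, normalizing to total signal. I'll call it a block if RPL24C, NOG1-1 and BUD20 are all enriched relative to controls.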